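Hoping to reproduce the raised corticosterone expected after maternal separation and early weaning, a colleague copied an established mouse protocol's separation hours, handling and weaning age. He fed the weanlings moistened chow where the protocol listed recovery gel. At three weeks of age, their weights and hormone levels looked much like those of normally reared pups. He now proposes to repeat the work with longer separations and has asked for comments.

Hormone values at this age arise from the pups' diet as well as their rearing. Low-protein, vitamin-free gel alone can restrict growth and raise corticosterone, while moistened chow can leave both near normal. His result therefore need not mean that separation was too brief, and the original rise may partly reflect malnutrition. Before lengthening anything, he should match the original gel's formulation, amount, feeding window and chow access. Because the evidence is limited, he should run gel, chow and normally reared groups together, with several litters each and growth-based humane endpoints. Any gel effect should be called combined separation and nutritional stress.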